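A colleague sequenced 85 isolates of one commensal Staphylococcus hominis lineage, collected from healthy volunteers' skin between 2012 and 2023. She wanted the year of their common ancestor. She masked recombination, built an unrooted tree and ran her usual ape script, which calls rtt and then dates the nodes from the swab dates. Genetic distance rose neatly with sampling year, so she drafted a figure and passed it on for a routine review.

Redo the dating with the root estimated inside the fit. Scale the unrooted tree to substitutions and use `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater would serve equally well with root search switched on.

The weak point in her script is rtt. Its regression counts related isolates as independent observations, so the neat trend does not vouch for the root. Node dating then inherits that root and, if it is wrong, stretches or squeezes branches against their substitution counts. Even with a perfectly strict clock, expect this route to fail diagnostics a fifth of the time or more, whereas joint fits seldom do. Supplying the correct rate does not cure this, but supplying the correct root does.

That frequency may not carry over to her sampling, and it does not tell us how far off her year might be. She should compare the two roots and run DiagnoDating's predictive and posterior residual checks on both fits. If only the original fails, its root is the likely cause. If both fail, she should inspect extreme branches and reconsider the clock, recombination, population structure and temporal signal.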